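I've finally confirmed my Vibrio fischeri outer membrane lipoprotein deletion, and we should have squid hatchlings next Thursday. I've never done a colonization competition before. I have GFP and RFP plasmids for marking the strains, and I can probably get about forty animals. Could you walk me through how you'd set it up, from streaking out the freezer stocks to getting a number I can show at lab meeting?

I'd compete the strains 1:1 with a color swap to control for marker costs.

1. Conjugate each plasmid into both strains now, and confirm fluorescence.
2. On Tuesday, streak all four on selective LBS at 28 °C. Start overnights on Wednesday.
3. On Thursday, subculture 1:100, grow to OD600 0.3 to 0.5, and mix each pairing equally by OD.
4. Dilute to about 5,000 total CFU/mL in filtered seawater, calibrating OD to CFU beforehand. Plate 50 µL in triplicate for the input ratio.
5. Expose 17 hatchlings per pairing for three hours, keeping six uninoculated. Rinse, house individually in 4 mL seawater, and change it daily.
6. At 48 hours, check luminescence (controls should be dark), anesthetize, rinse and freeze at −80 °C, which clears surface bacteria.
7. Homogenize, plate tenfold dilutions to 1:10,000 on LBS, and score at least 100 colonies per animal by fluorescence. RFP may need another day to develop.
8. Divide each output mutant to parent ratio by the input ratio. Plot log10 values per squid, show the median, and test against zero with a Wilcoxon signed-rank test.

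Expect wide scatter because few cells found each light organ, and keep single-color animals, plotted at the detection limit. A real defect follows the mutant in both colors. Call it preliminary until repeated with another clutch.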